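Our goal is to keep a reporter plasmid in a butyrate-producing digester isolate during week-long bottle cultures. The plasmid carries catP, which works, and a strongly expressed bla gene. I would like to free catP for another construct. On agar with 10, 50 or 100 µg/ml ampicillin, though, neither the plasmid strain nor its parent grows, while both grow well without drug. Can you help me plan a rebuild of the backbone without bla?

Postpone the rebuild. You need selection in bottles, and a gene can protect cells in broth even when it does nothing against the same drug on plates. It may also work on plates with a related drug.

1. Inoculate both strains at equal, low density into your bottle medium with 0, 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml ampicillin. Protection could end below your lowest plate dose.

2. Run a separate carbenicillin series, then repeat both on agar. Keep the close spacing, since the useful range may span less than a doubling.

3. For each combination, note the first dose that fully blocks the parent and the last that permits the plasmid strain. If they stop together, try intermediate doses below that step.

4. Test any plate window with fresh transformants and a no-DNA control, confirming colonies by PCR. In bottles, check plasmid retention after the full week, because β-lactamase depletes the drug.

You may end up isolating colonies with one antibiotic and maintaining them with the other. Success in your isolate is uncertain, so replace bla if these tests give no suitable condition.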